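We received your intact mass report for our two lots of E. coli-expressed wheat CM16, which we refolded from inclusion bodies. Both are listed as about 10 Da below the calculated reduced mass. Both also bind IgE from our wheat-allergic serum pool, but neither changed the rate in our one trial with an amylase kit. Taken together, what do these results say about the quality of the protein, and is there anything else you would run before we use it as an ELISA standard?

These results are encouraging, and none of them suggests a bad lot. CM16 has ten cysteines, and forming five disulfides removes ten hydrogens, so 10 Da below the reduced mass is what we expect for fully oxidized protein. It does not show that the cysteines are correctly paired, because scrambled forms weigh the same.

The IgE binding shows that relevant epitopes are present, but it is only modest evidence of folding, since a serum pool may also recognize linear epitopes. The amylase result should not count against either lot. CM16 normally works in a tetramer with CM2 and CM3, mainly against insect amylases, so little or no effect is expected from the lone subunit in a standard kit.

Before using it as a standard, I would run the following:

- Compare reducing and nonreducing SDS-PAGE and run size exclusion to look for host proteins, covalent oligomers and aggregates. If there are any, collect the main peak.
- Check reversed-phase HPLC for a single sharp peak, since disulfide isomers often separate, and far-UV circular dichroism for a largely helical fold. Disulfide mapping is only worthwhile if these look odd or the lots disagree.
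- Assign the concentration by amino acid analysis, or by A280 with the calculated extinction coefficient. Any error here carries into every result.
- Run full dilution curves of both lots beside a wheat extract in the actual ELISA. Parallel curves, lots agreeing within about 15 to 20%, and spike recovery of 80 to 120% are reasonable targets. This is the deciding test.
- If the assay measures IgE, include nonallergic serum and an E. coli host protein control, and check that soluble CM16 competes away the signal.

Some native CM16 is glycosylated and can bind IgE more strongly than the unglycosylated form, so report results as recombinant CM16 equivalents. If the curves are not parallel, calibrate against CM16 purified from wheat. Otherwise, reserve one lot as your reference in single-use aliquots at −80 °C.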